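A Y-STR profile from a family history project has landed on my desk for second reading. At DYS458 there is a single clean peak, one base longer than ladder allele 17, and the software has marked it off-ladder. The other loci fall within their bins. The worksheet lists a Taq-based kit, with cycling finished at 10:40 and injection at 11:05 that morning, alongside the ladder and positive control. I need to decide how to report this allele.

The key step is to size the peak against the allelic ladder from the same run, as I would for any suspected microvariant. I will check that the internal size standard was assigned correctly and that the positive control gave its known type, then subtract the size of ladder allele 17 from that of the sample peak. A difference of about one base supports a call of 17.1.

A lone peak one base too long would worry me if the product had waited unquenched. Residual Taq can add a further untemplated base to A-tailed fragments, producing a side peak over days in the refrigerator or replacing the original after a day or more at room temperature. This sample was injected twenty-five minutes after cycling, so it had no such wait. It is already the fresh trace I would use as a reference, and a storage comparison would add nothing.

I will follow our ordinary confirmation procedure for off-ladder alleles and, provided the sizing holds, report DYS458 as 17.1.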